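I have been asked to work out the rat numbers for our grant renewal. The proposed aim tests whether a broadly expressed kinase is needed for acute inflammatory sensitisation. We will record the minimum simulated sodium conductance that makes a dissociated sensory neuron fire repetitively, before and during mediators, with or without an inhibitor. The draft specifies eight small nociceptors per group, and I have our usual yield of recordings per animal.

The cell choice has to change before I count animals. Small neurons already sit near repetitive firing, so even complete block could go unseen. I will specify somata above 30 µm, whose threshold should roughly halve. We will measure at each condition's own rheobase and take Δ = before − during in nS/pF, keeping zeros. Each group needs about 16 × (SD/(fΔ))² cells, with f the fraction blocked. The supporting evidence is thin, so a vehicle pilot will supply Δ and its SD. Then I can convert cells to rats, allowing for failed recordings.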